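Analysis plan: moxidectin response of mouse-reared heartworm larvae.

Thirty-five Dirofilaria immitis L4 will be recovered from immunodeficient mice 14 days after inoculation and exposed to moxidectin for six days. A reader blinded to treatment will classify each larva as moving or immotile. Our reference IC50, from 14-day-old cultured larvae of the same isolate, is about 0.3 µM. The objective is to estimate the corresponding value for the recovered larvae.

Dosing will extend to at least 300 times the reference IC50, solubility permitting. Cultured L4 are motile but stunted and far more drug-sensitive, so a series centred on their value could miss the response, which we expect at tens of micromolar. Five larvae each will receive solvent-matched vehicle or 0.3, 3, 10, 30, 60 or 100 µM, after precipitation checks in complete medium. Because this expectation rests on limited evidence, cultured larvae will be tested concurrently. If immotility never reaches 50%, the IC50 will be reported as exceeding the highest usable concentration.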